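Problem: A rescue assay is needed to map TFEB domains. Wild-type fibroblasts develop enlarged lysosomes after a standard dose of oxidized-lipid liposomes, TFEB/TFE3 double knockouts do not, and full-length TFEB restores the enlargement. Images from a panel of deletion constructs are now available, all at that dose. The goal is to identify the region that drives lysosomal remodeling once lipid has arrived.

Likely complication: A construct can restore enlargement merely by restoring uptake. Double knockouts may take in little cargo even under fed conditions, so ranking constructs at one dose could map a region needed for delivery. Results differ among labs, which makes a local uptake check essential.

Remedy: Calibrate wild type, the empty-vector knockout and every construct line separately. Vary concentration and time, sampling early and extending the doses for poorly loading lines. After washing, quantify the lipid per milligram of protein and subtract matched vehicle. Verify that labeled cargo reaches lysosomes.

Assign each line concentrations that produce the same set of internal loads over a fixed incubation. Test vehicle toxicity and retain the standard dose for reference. Repeat the imaging with fresh load measurements, then fit area = line + load + line × load where the ranges overlap.

Interpretation: A deletion that falls on the full-length curve probably failed through delivery. One that stays below it is a candidate for remodeling after uptake. Mark any construct that never reaches comparable loads as unresolved.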